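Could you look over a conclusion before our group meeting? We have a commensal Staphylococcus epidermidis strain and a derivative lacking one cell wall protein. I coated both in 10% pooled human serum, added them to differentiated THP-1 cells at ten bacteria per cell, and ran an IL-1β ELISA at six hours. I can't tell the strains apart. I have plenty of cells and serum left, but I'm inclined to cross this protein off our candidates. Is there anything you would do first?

Measure how many bacteria of each strain get inside, alongside IL-1β, with and without serum coating. Your cells may swallow more of the coated mutant, making up for a weaker stimulus from each bacterium.

Plate both inocula and check that the strains grow alike in your medium. Spin them onto the cells, allow 30 minutes, then give an hour of an antibiotic confirmed to kill both. Wash, lyse, and plate. Recovered colonies as a percentage of input give uptake. Confirm this with inside/outside staining, since rapid killing lowers counts. Hold sister wells in antibiotic for six-hour cytokine and survival measurements.

Most importantly, run all four conditions with and without cytochalasin D, and verify that it stops entry of both strains. Counts alone cannot explain your ELISA, because bacteria can induce IL-1β from outside and serum coating can itself dampen release.

If more mutant enters and the block lowers IL-1β, keep your candidate, as its contribution may be masked. If release ignores the block, uptake is not your explanation. If entry, survival, and release all agree, report no detectable contribution at comparable load.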